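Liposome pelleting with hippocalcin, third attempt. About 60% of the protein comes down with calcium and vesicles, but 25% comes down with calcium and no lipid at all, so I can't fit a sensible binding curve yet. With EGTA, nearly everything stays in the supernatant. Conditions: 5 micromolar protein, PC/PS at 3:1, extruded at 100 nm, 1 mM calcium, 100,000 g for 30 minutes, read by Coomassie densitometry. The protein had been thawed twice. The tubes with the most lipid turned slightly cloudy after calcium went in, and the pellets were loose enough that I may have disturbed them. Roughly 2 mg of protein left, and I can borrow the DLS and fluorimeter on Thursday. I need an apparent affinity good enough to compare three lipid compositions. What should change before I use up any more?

Fix the lipid-free pelleting first, which is probably calcium-induced aggregation through the exposed myristoyl group. Drop to 1 to 2 µM protein and about 100 µM free calcium, which should also reduce vesicle clumping. Preclear in calcium at 100,000 g, remeasure the concentration, and freeze the remaining stock in single-use aliquots.

On Thursday, run DLS on protein and vesicles separately in EGTA, 100 µM and 1 mM calcium.

For firmer pellets, use sucrose-loaded vesicles in iso-osmotic salt buffer. Pilot one composition at eight lipid concentrations from 0 to 2 mM, using about 40 µg protein altogether in 100 µl reactions. Quantify supernatant and pellet, and fit against accessible lipid with a background term.

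If background exceeds 10%, switch to tryptophan-to-dansyl-PE FRET or flotation.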